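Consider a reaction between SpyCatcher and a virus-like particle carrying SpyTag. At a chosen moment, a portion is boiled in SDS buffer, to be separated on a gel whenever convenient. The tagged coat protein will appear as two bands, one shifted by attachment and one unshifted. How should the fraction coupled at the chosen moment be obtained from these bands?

Let C be the conjugate at boiling, U the uncoupled tagged protein, and L the conjugate formed afterward. C and L migrate identically, so the gel reports (C + L)/(C + U), whereas you want C/(C + U). Prolonged storage of these denatured mixtures inflates the reading, according to bench observation rather than published measurement. To accept storage, you must show that L is negligible: stored and fresh aliquots must agree, and partners boiled apart, mixed and stored alike must yield no conjugate. Removing the interval is simpler, so load straight after boiling and divide shifted signal by shifted plus unshifted signal.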